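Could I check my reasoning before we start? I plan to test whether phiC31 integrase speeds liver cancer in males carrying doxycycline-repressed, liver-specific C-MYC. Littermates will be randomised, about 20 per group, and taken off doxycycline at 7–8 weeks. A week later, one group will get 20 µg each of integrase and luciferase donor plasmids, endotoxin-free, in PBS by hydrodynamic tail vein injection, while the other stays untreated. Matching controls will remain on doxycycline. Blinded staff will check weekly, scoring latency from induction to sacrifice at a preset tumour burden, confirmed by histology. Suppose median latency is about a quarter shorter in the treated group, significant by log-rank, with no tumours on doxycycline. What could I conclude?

Let me start with what differs between the groups. Randomised littermates, blinded scoring and histology make the latency difference believable. But the treated mice receive integrase, a donor plasmid and a hydrodynamic injection, and the comparison mice receive none of these.

Could the injection alone matter enough? It drives a volume of roughly 8–10% of body weight into the circulation in seconds, distending the liver, permeabilising hepatocytes and killing some of them. Inflammation and regenerative division follow. A normal liver recovers within days, so in many long experiments I'd let that go. Here, though, the injury comes a week after doxycycline withdrawal, as MYC is coming on. Quiescent adult hepatocytes are relatively resistant to MYC-driven tumour formation, and regeneration loosens that restraint. A brief injury could therefore start tumours earlier. It affects only the treated group, pushes in the direction you suppose, and could plausibly account for the whole quarter.

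Do the mice on doxycycline settle it? They show that the treatment doesn't produce tumours over that period while MYC is off. You'd expect that whether MYC cooperates with integrase or with injury, so they can't distinguish the two. Endotoxin-free DNA removes one source of inflammation but leaves the mechanical damage, and the log-rank test says nothing about which component is responsible.

Before starting, I'd add a group injected identically with donor plus catalytically inactive integrase plasmid, and make that your primary comparison. A hydrodynamic PBS group would also show what the procedure does alone. If all injected groups speed up equally, delivery is the explanation. If active integrase is faster than inactive, you have evidence against its recombinase activity being harmless.

As designed, you could conclude that hydrodynamic delivery of these plasmids accelerates MYC-driven liver cancer, but you couldn't attribute that to integrase.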